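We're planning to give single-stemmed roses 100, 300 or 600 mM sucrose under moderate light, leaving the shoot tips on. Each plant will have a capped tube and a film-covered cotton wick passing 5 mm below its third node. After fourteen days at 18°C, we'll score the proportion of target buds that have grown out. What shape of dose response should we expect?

Before predicting the biology, notice that you are asking the same strand of fiber to carry ever heavier loads of solute. As liquid moves along a strand it can give up water, and the richest mixtures are the first to leave solids behind. Delivery can thus become least reliable where the intended dose is greatest.

That puts your upper two treatments at risk. Even if the buds respond to sugar, the curve could level off or fall, suggesting saturation or inhibition. A flat line would be ambiguous too. I can't predict the true response at your light level, or the size of the shortfall.

What you should expect is crystals. Rose wicks develop them with sugar at 300 mM and above, covered or not, and evaporation is probably to blame.

Don't give up those doses. Supply them through the rachis, the central stalk of the leaf at the third node. Remove all leaflets but the pair closest to the stem, and get the new cut into a filled 1.5 mL tube right away. The 100 mM group can stay on wicks, but each route then needs its own mannitol control, and the different wounds rule out a pooled curve. Keep each rachis tip below the surface, and renew it after a week by cutting off 0.5 cm and reimmersing immediately.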